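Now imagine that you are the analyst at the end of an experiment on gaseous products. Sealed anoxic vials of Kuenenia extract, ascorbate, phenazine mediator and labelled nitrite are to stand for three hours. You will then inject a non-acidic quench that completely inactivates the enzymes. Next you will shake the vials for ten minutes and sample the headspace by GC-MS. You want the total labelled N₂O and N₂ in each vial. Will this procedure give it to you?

The usual way to bring dissolved gas into equilibrium with a headspace is to shake the vial, and its flaw appears when the reaction is still running. Active Kuenenia preparations reduce nitrite more slowly in this assay if you shake them. That is why we give them plenty of headspace and leave them alone during incubation.

But look at the order of your steps. The quench goes in first. By the time the vial moves, the enzymes are inactive, and there is no activity left to lower. Notice also that you have added no acid, which could turn leftover nitrite into nitrogen oxides chemically.

All the shaking does now is distribute the gases between the two phases, and you want that. N₂O is quite soluble, and your calculation of the dissolved share assumes equilibrium.

So keep the seals intact, bring samples and standards to the same temperature, and use each gas's solubility to add the dissolved amount to the headspace amount. Give those vials their ten minutes on the shaker, and inject.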